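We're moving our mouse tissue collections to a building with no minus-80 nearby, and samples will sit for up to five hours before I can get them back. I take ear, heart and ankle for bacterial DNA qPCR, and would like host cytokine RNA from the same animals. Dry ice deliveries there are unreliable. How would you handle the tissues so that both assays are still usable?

I'd collect into RNAlater, which preserves both RNA and DNA and easily covers five hours without freezing.

1. Bring prefilled tubes with about ten volumes per tissue, usually 1 ml, and immerse samples as you dissect.
2. Keep pieces under 5 mm thick. Split the heart lengthwise so that both assays get base and apex, and cut the ear into strips.
3. Skin the ankles and chop them well, because penetration into joints is poor. Use one for each assay, keeping sides consistent, unless you inoculated one limb.
4. Carry the tubes back cool or at room temperature, leave them overnight at 4°C, then drain and store at minus 80.
5. Blot before extraction to limit salt carryover. Homogenize RNA pieces in TRIzol and include a DNase step, and digest DNA pieces with proteinase K.

Pieces meant only for DNA can simply travel on wet ice. If you need both assays from one piece, use a combined DNA/RNA kit, after checking that bacterial DNA recovery matches your current method.

Try a couple of spare ankles first. If their RNA is poor, a charged liquid nitrogen dry shipper lets you freeze on site and stays cold for days. Clean your instruments with bleach and rinse between animals, since ethanol won't destroy carried-over DNA.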